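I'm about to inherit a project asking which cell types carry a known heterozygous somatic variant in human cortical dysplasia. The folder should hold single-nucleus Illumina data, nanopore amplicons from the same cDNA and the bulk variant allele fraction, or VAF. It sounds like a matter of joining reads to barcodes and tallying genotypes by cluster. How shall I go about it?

A simple barcode join and consensus can overshoot bulk predictions severalfold with MTOR variants, so I need a benchmark: 2 × VAF × mean(1 − 0.5^n), with n being each genotyped nucleus's UMIs at the site.

I'll hold two call sets against it, one barcode-matched and one also restricted to UMIs that Illumina saw for the gene. If either is far above it, my first move is requiring more reads and UMIs. I'll take carrier types from the restricted set. Microglial status is still debated, so mutant microglia that persist stay in until I've checked DNA.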